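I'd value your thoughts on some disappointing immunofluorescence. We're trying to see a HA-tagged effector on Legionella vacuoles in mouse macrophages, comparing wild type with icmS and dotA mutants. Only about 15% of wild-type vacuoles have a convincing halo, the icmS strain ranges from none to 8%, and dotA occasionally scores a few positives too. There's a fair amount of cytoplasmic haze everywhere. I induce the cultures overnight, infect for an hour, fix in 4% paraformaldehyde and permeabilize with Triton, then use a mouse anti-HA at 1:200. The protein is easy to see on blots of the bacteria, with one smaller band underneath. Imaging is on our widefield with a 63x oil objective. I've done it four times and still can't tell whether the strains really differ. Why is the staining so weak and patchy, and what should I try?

Most likely you have a small real signal buried in background from using a mouse antibody on mouse macrophages. Only a fraction of an effector is translocated, so a strong bacterial blot doesn't guarantee a halo, and 15% at one hour may be genuine. I'd work through these in order.

1. Reduce the background. Macrophage Fc receptors bind mouse IgG, so try a rabbit monoclonal anti-HA with a highly cross-adsorbed secondary. Block with anti-CD16/32 and 5% serum from the secondary's host, and titrate from 1:200 to 1:1,000 overnight at 4°C. A red or far-red dye reduces the contribution of autofluorescence.

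2. Catch the peak of delivery. Optimize with motile, post-exponential wild-type bacteria, spin them onto the cells at about 200 g for five minutes, and sample at 30 minutes, one, three and six hours. Keep inducer in the medium throughout.

3. Preserve the vacuole membrane. Triton can extract membrane-associated effectors, so fix for 15 minutes and compare it with 0.05 to 0.1% saponin, kept in all antibody and wash steps.

The quickest diagnostic is to stain uninfected cells and cells infected with untagged bacteria, alongside a secondary-only control. Haze without primary points to the secondary or autofluorescence, while haze that needs primary implicates the anti-HA. The occasional dotA positives define your false-positive rate and may be HA inside damaged bacteria, so counterstain Legionella with an antibody from another species and require signal beyond its outline. The smaller blot band is probably a degradation product and matters mainly if it differs between strains.

Overnight growth may add to the icmS scatter, because this mutant degrades the coupling protein DotL on entering stationary phase, reducing export even of adaptor-independent effectors. Once the staining works, induce all strains in early exponential phase for about 2.5 hours and harvest in late exponential phase, when Dot/Icm is already functional.

For the comparison, take short z-stacks at fixed exposure and measure background-subtracted intensity in a ring around about 100 bacteria per strain, blinded, treating each experiment as one replicate. Your widefield is adequate. If wild type still overlaps dotA, try a 3xHA tag, or use a CyaA or TEM fusion, which is better suited to measuring a partial icmS defect.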